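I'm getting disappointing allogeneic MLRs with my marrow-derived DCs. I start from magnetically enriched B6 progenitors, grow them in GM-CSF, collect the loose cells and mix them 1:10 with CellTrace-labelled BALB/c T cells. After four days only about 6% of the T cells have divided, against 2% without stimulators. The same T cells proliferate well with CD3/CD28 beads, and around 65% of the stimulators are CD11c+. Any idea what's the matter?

Most likely your stimulators contain few mature DCs. GM-CSF cultures also make CD11c+ macrophages, which stimulate poorly and can suppress T cells. Stain for MHC II, CD86, CD11b and CD115 to distinguish the possibilities.

- If CD11b-high, CD115+ cells dominate, sort the MHC II-high, CD115− DCs. Rescue with 0.5 mM L-NMMA would implicate nitric oxide suppression.
- If CD86 is low, mature overnight with 100 ng/mL LPS and wash thoroughly.
- If many cells are Ly6G+ or MHC II-negative to intermediate, you may be harvesting too early. DCs from granulocyte-monocyte progenitors tend to peak after the second week, so if your enrichment is rich in these, count MHC II-high DCs on days 7, 14, 17 and 21 to choose your harvest.

Next time, titrate stimulators from 1:2 to 1:30 against 100,000 T cells in round-bottom wells with 50 µM 2-mercaptoethanol, and read on day 5. Include B6 splenic DCs as your positive control and fallback, because beads don't test allorecognition.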